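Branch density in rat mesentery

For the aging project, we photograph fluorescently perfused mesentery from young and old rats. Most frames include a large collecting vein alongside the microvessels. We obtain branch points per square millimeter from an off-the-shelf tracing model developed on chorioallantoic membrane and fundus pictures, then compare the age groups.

1. Hand-mark junctions around the largest veins in both age groups first, so the software cannot sway you.
2. Enlarge their tracings and flag internal meshes or repeatedly marked forks. These can multiply counts roughly tenfold while length and overall appearance stay plausible.
3. Compare automated/manual ratios between ages under one capillary rule, because larger veins could mimic denser branching.
4. Count manually or retrain if false junctions are frequent or age-dependent. Avoid a stock correction, since the scant evidence comes from skinfold chambers and mesentery may behave differently.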